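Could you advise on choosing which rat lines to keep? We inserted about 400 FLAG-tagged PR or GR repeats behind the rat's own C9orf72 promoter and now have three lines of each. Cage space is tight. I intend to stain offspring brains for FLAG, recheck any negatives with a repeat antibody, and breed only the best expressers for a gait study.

Choose your lines from RNA and lysate, because that staining screen could discard every good PR line. In comparable mice, long polyPR can be invisible to both antibodies even though polyGR with the same tag is easily seen. Your recheck shares the first stain's need for accessible epitope in fixed tissue. The evidence is narrow and rats may differ, so fix one hemisphere and freeze the other.

1. Run RT-qPCR from an upstream exon junction into FLAG, keeping the repeat outside the amplicon. Calculate 2^(−ΔΔCt), normalizing to a housekeeping gene and then to one GR line.
2. Homogenize frozen brain in RIPA plus 2% SDS, sonicate, and centrifuge at room temperature for 20 minutes at 13,000g.
3. Test the supernatants in a sensitive sandwich immunoassay for each repeat, with wild type and the opposite repeat as controls. Rank lines only within one assay, since different antibody pairs need calibration.
4. Try both stains on the fixed halves.

Keep lysate-positive PR lines even if their localization remains unknown, since unstainable protein can still harm neurons. If lysate is negative, check assay sensitivity and repeat integrity before retiring a line.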